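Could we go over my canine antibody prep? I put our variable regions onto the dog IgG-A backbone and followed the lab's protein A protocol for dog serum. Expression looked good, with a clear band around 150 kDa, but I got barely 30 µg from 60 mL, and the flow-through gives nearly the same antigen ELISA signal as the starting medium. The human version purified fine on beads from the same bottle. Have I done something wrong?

I doubt you've done anything wrong. Dog IgG-A binds protein A weakly, and of the four canine subclasses only IgG-B binds it strongly. The serum protocol works because serum contains plenty of IgG-B. Your results fit this well: the 150 kDa band indicates assembled antibody, the ELISA shows that it binds antigen and passed straight through, and the human version shows that the beads are fine.

Keep the flow-through, because most of your prep should still be in it. It will hold at 4°C for a week or so if sterile filtered, or you can freeze it.

I would try protein G next, which generally captures canine subclasses more broadly. Mix 1 mL of flow-through with about 20 µL of beads for an hour at neutral pH, then compare the unbound fraction with the input by ELISA. Use a dilution series, since a saturated signal can hide substantial capture. If the signal drops well, put the rest over 0.5 to 1 mL of resin, slowly or with overnight mixing in the cold. Wash with PBS, elute with 0.1 M glycine at pH 2.7 into about a tenth volume of 1 M Tris at pH 8.5, and exchange into PBS. If your medium contains serum, protein G will also collect bovine IgG, so use serum-free medium next time.

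If protein G disappoints, you can try protein A again at pH 8.5 to 9 with high salt, which sometimes rescues weak binders. Otherwise, use immobilised antigen or an anti-dog IgG resin, or ion exchange followed by size exclusion.

For later preps, it depends on why you chose IgG-A. If you only need a canine Fc for a binding assay, moving to IgG-B lets you use the lab's usual protocol. IgG-B does engage Fc receptors and complement, though, so if you wanted low effector activity, stay with IgG-A and change the purification, or use an IgG-B with silencing mutations.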